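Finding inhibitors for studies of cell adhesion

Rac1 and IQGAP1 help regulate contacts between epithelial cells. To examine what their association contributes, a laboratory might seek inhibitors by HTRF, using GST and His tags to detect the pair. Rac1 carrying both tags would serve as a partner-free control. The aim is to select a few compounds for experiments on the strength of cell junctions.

Include a His-GST control, and discard no hit solely because it lowers the signal from dual-tagged Rac1. The reason comes from the related GTPase Cdc42. There, some compounds that disrupt the native complex with IQGAP1 also lower the dual-tagged target's signal while sparing the tags alone, so the customary rejection rule loses them. Whether Rac1 behaves this way is an open question that the following checks address.

Measure dose responses against dual-tagged Rac1 and His-GST with identical antibodies and buffer, starting with 100 nM of each protein. Eliminate compounds that suppress His-GST at similar concentrations. Retain the others, including those inactive in both controls.

When only the Rac1 control falls, measure binding, for example by thermophoresis of GST-free Rac1 alongside an unrelated protein with the same tag and label. Favour compounds to which only Rac1 responds with dose, and set aside those affecting both alike. If poor solubility truncates a flat curve, rely on co-immunoprecipitation.

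Select for the junction experiments those retained compounds that reduce native Rac1–IQGAP1 co-immunoprecipitation relative to bait.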